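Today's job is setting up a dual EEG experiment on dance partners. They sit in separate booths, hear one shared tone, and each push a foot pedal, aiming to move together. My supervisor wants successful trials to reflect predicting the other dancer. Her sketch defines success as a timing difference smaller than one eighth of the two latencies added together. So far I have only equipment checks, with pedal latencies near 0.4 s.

Pedals and tones leave the arithmetic unchanged from a keyboard game. Two dancers who just stamp at the tone get 100 ms of tolerance, which ordinary reactions will often meet without any prediction.

So the tolerance should narrow gradually at short latencies. I will time each push from tone onset in seconds and convert anything under 1.6 s to A = (exp(RT) − 1)/2.5, leaving A = RT for the rest. Success means the unconverted difference is under (A1 + A2)/8. Stamping at 0.4 s now leaves about 49 ms.

The briefing matters too: "Push at the same moment as your partner. Think about your speed before each round. Going fast makes it harder." The equation and its changeover point stay with me. I'll allow 5 s of planning, time out at 6 s, and penalize false starts and misses.

Other labs report mixed results, so this may not carry over to our setup. I must check that pilot dancers told to hurry lose more than those told to coordinate, and that real partners beat dancers paired artificially afterward.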